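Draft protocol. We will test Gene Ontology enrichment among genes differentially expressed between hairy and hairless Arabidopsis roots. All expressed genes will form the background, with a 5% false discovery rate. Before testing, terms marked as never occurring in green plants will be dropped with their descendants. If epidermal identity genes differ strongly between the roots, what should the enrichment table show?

Comments. One step decides eligibility by a fixed criterion before the data have any say. When some real cases cannot meet such a criterion, they go missing systematically, and the remainder look more uniform than they are. Fisheries analysts meet this when they recognise port calls only from positions logged in port: boats with silent transmitters appear to have stayed at sea.

Your criterion is an ancestry acceptable for plants. Epidermis development has been marked as non-plant, while epidermal cell fate specification, below it, is curated for root genes. In a release with that conflict, the term will never be tested, however strong the signal. Readers could wrongly infer that cell identity is unaffected.

Downward deletion sacrifices real plant biology, so replace that step.

1. Collect experimentally supported terms from all green plants, plus terms constrained to that clade.
2. Add their ancestors.
3. Examine the evidence behind every constraint conflict. Keep real plant processes, reject computational predictions carrying manual evidence codes, and recompute the ancestors.
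4. Map predicted annotations outside the set to their most specific allowed ancestors, in both the gene list and the background, and then test enrichment.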